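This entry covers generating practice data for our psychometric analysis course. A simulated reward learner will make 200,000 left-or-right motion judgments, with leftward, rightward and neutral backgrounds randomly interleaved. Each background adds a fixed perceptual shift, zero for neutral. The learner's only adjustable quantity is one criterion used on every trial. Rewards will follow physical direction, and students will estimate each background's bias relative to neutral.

Keep the physical reward rule and analyze the choices as usual.

1. Reward "right" for rightward stimuli and "left" for leftward ones. This erases a measured illusion when a learner has a separate criterion for each context, since each criterion can move to cancel its own context's perceptual shift. This learner has just one, so learning slides all three curves together and leaves their separations intact.

2. Retain the random interleaving. It exposes all backgrounds to the same criterion on average, even as that criterion wanders.

3. Fit a cumulative normal to each background's choices over the same stretch of trials. Its midpoint reflects that background's perceptual shift together with the common criterion.

4. Subtract the neutral midpoint from each of the other two. The common criterion cancels, giving the programmed shifts apart from sampling error.

5. Leave the reward boundary at physical zero throughout. Moving it to a running estimate of each perceptual bias guards against context-specific learning, which this model cannot do. Generate all 200,000 trials as planned.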